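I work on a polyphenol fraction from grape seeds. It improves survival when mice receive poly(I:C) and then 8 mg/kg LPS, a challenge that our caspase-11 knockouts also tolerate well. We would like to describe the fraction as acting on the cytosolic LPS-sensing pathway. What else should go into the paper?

Survival curves like yours can arise from blocking either TLR4 or caspase-11, because moderate LPS doses can need both to kill, even after poly(I:C). To separate them, titrate LPS in PBS to the lowest dose at which primed *Tlr4*−/− mice consistently reach humane endpoints while *Casp11*−/− mice still fare better. Begin near 25 mg/kg, a single-colony estimate that your pilot must confirm. Accept losing roughly three quarters of the caspase-11 knockouts. Then retest your fraction against vehicle in *Tlr4*−/− animals for more than 48 hours. Any benefit there cannot come from TLR4 blockade.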